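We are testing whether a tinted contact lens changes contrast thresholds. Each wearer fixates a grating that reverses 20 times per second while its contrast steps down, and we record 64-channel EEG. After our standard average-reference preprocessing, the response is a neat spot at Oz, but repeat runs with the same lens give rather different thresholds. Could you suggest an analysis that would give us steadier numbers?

Your Oz trace combines a tightly focused grating response with background activity shared across the back of the head. Average referencing leaves most of that background in place.

Repair bad channels, then subtract the mean of Oz, O1, O2, POz and Iz from every channel. This approximates a Laplacian. Amplitudes will shrink, but noise can shrink more, raising z-scores and steadying contrast thresholds. Estimate thresholds from the best single electrode, since those five waveforms now sum to zero. Check the benefit by comparing same-lens repeats under both references.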